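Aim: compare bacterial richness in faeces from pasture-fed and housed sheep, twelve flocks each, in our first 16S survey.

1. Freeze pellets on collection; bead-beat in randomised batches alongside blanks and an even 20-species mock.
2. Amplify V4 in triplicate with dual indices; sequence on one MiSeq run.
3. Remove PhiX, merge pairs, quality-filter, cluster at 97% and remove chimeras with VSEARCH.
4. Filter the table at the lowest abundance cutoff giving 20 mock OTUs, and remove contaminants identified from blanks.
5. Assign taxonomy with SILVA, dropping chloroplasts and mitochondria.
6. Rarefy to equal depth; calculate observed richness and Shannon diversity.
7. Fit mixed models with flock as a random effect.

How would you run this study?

Tracing an uncommon gut bacterium from pellet to final table, I look for where it might disappear. Immediate freezing prevents it being overgrown, and bead-beating should release its DNA even if its wall is tough. Primer bias and 97% clustering will hide some diversity, but they define a consistent measure for both groups. Faeces contain abundant DNA, so reagent contamination should be minor, and the blanks cover it.

Suppose my bacterium reaches step 4, correctly sequenced, at 0.01% of the reads. Its survival now depends on a mock in which every real member sits near 5%. The cutoff rises until the most abundant surplus OTU disappears, whether that is a chimera, a contaminant or spillover from a sheep sample. If that took roughly 0.1%, the mock would look perfect while my bacterium was discarded. The mock contains no rare members, so it cannot reveal this cost.

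Sheep faeces contain hundreds to thousands of OTUs, most of them rare, and those make up much of the richness being compared. Choosing the lowest cutoff that works does not ensure it is low enough to spare them. Nor does applying it equally make it harmless: if one diet supports a longer tail of rare organisms, the difference could shrink or even reverse. Rarefaction cannot restore them, and Shannon diversity answers a different question. Even twenty may be the wrong target, since related mock species can merge across V4.

Leaving some artefacts will inflate absolute richness, but quality filtering, chimera removal, one sequencing run and equal depth should keep that inflation broadly comparable.

I would run the study with one change: replace the mock-tuned cutoff with a minimal, prespecified filter, such as removing dataset-wide singletons, leaving the mock as a process check. I am fairly confident that the original cutoff risks erasing much of the richness you want to compare.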